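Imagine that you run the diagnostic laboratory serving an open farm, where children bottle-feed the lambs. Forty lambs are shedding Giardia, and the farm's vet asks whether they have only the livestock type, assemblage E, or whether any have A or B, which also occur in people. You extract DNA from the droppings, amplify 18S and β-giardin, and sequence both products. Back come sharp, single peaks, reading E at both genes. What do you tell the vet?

A Sanger trace shows what the PCR amplified best, which may be only part of what the animal carried. Each Giardia assay can favour certain assemblages, and two assays can neglect the same one. In cats and dogs, 18S and β-giardin both often miss B. So you can tell the vet that E is present, but you cannot yet say that it is alone.

Here is how to go further. First, choose loci that cover one another's gaps. Keep 18S for its high yield, making sure the fragment separates the assemblages you expect, and use β-giardin and glutamate dehydrogenase, or GDH, alongside it. GDH often fails to amplify, but it can uncover B. You might add triose-phosphate isomerase or assemblage-specific PCRs.

Second, put every lamb through every assay, however well the early results agree.

Third, write down all the assemblages you see. E, E and B is a probable mixture, and B cannot be outvoted. Repeat such a surprise, remembering that contamination and recombination also produce disagreement.

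Fourth, and this matters most, allow three answers. Say "yes" for reliable A or B anywhere. Say "no", meaning none detected, only when assays capable of finding both in a mixture have worked. Otherwise say "undetermined". That is where all forty lambs stand today, and an empty GDH lane will not move them.

Fifth, test your panel, because the evidence from pets is thin and may not transfer to sheep or to your primers. Within each host species, divide the number of samples in which an assay found an assemblage by the number in which any assay found it. This flatters the assay, since infections that everything missed are invisible. Known DNA mixtures are a more direct test.

Finally, give the vet a minimum frequency and the number undetermined, and explain that finding A or B would not prove transmission to any child.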